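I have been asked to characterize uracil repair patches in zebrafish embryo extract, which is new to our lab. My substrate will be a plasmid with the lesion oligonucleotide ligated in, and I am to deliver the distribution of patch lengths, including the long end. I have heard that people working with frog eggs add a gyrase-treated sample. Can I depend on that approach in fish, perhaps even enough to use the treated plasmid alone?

If I skip the treatment, I will be measuring relaxed DNA only, because that is what ligation gives me. In Xenopus egg extract this can hide most of the long end. A uracil substrate confined to one or two nucleotides when relaxed has about two-thirds of its patches beyond two when negatively supercoiled.

Fish embryos might behave like frog eggs, but I cannot count on it. In HEK293 extract, for at least one sequence, the change is modest. What I can depend on is a matched comparison to tell me whether topology matters in my extract. The treated plasmid alone would not tell me that, and I would be guessing if I called its patches those of a living embryo.

First, I will make one large ligated preparation and halve it. To 150 µg, at about 1.5 µg/µl in 1× buffer, I will add 0.5 µl of Supercoil-It HS and incubate for three hours at 37°C. Phenol-chloroform extraction and precipitation follow. The other half gets every step except the enzyme.

Next, I will run both on a chloroquine gel to make sure that I really have one supercoiled and one relaxed stock, and then measure their concentrations again.

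For repair, I will start at 150 nM plasmid and 1.5 µg/µl extract protein for about an hour, with replicates from one extract dilution. Even a two-fold difference in extract changes patch sizes, so sloppy matching could pass for a topology effect. I will confirm complete repair in both forms before counting patches from the lesion downstream. Any general statement about this extract will need several downstream sequences, since some allow longer patches even when relaxed.

If the two distributions agree within replicate scatter, I will use relaxed plasmid for further work on that extract, lesion and sequence. If they separate, I will deliver both, with the topology written on each.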